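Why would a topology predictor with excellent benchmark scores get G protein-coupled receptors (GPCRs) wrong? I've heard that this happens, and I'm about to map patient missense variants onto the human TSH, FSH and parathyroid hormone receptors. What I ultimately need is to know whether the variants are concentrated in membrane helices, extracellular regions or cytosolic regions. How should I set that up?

A general score averages over many families, so it can conceal poor performance in one. What causes these particular errors is unknown. OCTOPUS and MEMSAT-SVM miss the seven-helix count for around half of human GPCRs under at least one combination of pipeline and sequences. Yet labs disagree, and HMMTOP can fall well behind TMHMM in one lab and beat it in another. The tool, the way it is run or the choice of sequences could each be responsible.

You can proceed without settling that. A lost helix mislabels its own residues and can swap inside and outside downstream, so get the map right first.

1. Most importantly, take regions from Swiss-Prot, or from CCTOP, which constrains ten predictors with heavily weighted experimental evidence. It also borrows evidence from homologs with over 40% identity, covering over 80% of your sequence, with all their own helices aligned. Even then, seven helices alone do not prove the map correct.

2. For sequences you submit, a reasonable preparation is to trim transit and signal peptides, fixing the new N-terminus as non-cytosolic after a signal peptide is removed. Whether this helps the counts remains open, and signal peptide calls can err in either direction.

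3. Should you want a single predictor, test three or four, HMMTOP and TMHMM among them, in your own pipeline. Use about 50 full-length GPCRs with secure counts from the major subfamilies. One that reaches about 90% with no poor subfamily can count helices in unannotated receptors, with odd results inspected. Otherwise, check settings, trimming and parsing on a few errors, and go back to step 1 if they remain.

4. Regard CCTOP reliability below about 85% as less certain. Plenty of predictions fall there, and the threshold is only a rough guide within a family.

Your three receptors all have curated entries. Match your variant numbering to those sequences, and compare variants per residue across the Swiss-Prot regions.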